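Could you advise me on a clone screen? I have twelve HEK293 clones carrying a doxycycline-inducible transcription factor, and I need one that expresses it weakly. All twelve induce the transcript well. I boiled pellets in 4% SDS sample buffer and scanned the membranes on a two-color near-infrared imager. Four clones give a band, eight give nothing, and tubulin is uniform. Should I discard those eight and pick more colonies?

Keep them until you have tried lysis with 300 mM NaCl added. Even 4% SDS can underreport a protein, so the weak expresser you want could be among the blanks. Your imager sees only what reaches the membrane, and uniform tubulin cannot tell you how much transcription factor got there.

First, make two buffers containing 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, substitute 0.6 mL of 5 M NaCl for water per 10 mL. Do not use KCl, because it precipitates SDS.

Next, induce exponentially growing cultures of the blank clones and one positive clone. Wash twice in cold PBS and divide each into two equal pellets. Lyse one in each buffer at about 50 µL per million cells, with identical sonication and heating.

Run equal cell equivalents side by side, keeping each pair on the same membrane. Let the blue dye run off, since it fluoresces in the 700 nm channel. Salt can distort lanes, so draw boxes around entire bands, check for saturation and normalize to tubulin.

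If salt reproducibly brings up or strengthens the band, rescreen all twelve clones with it. Confirm that the signal falls on knockdown and depends on doxycycline. Then try a range of salt concentrations and re-extract any insoluble residue to look for further losses. The evidence for salt is qualitative and limited to one protein, RGC-32, so your paired lanes must decide whether it helps yours. If they match, keep your usual buffer and record those clones as undetectable under these conditions.

Leave questions about synthesis or turnover until extraction is settled, because you cannot follow changes in a band you cannot see.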